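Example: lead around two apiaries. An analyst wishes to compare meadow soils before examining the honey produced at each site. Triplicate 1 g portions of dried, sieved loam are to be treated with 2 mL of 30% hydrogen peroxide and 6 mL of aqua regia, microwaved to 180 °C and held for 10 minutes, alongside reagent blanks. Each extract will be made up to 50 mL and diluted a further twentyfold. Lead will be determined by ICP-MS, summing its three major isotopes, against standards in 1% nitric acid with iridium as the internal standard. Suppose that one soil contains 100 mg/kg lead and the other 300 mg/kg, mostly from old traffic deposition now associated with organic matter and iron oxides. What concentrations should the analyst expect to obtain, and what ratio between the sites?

Your 1 g portion ends up in the equivalent of one litre, so complete recovery would give 100 and 300 µg/L at the instrument. Ordinary reagent blanks should be far below that. The question is whether anything makes the soils behave differently from each other or from the standards.

Aqua regia leaves some lead locked in silicates, and that loss need not cancel, since a similar residue is a larger share of the cleaner soil. Here, though, most of the lead is on organic matter and iron oxides, which this digestion attacks well at 180 °C. As a rough illustration, leaving 5 to 10 mg/kg behind in each soil would only move the ratio to about 3.1 to 3.2.

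The digests also contain chloride and dissolved soil that the nitric acid standards lack. After dilution, however, they hold at most about 0.6% aqua regia and well under 0.1% dissolved soil. Lead is far too dilute to precipitate as chloride, and iridium is close enough in mass to correct most of the modest suppression. Its different ionisation energy could leave an error of perhaps a few percent, while native soil iridium is negligible.

Old petrol lead can also differ isotopically from your standard, which would bias a single-isotope measurement. Summing 206, 207 and 208 captures about 98.6% of the lead in either, so that difference effectively disappears.

You should expect results close to 100 and 300 mg/kg, probably slightly low at roughly 90 to 100 and 280 to 300 mg/kg, with a ratio of about 3 to 1. The method suits the comparison as it stands, with the calibration extending past 300 µg/L.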